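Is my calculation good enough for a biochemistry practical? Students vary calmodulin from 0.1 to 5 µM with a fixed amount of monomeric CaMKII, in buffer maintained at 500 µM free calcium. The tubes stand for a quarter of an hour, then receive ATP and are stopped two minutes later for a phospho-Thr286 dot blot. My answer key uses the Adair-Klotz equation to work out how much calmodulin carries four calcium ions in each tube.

Yes, use Adair-Klotz. It becomes misleading when calmodulin has just a few seconds to share out an inadequate calcium supply. Under those conditions, predicted autophosphorylation can be some hundred times what a model following each lobe's kinetics would give.

Your tubes sit at a sustained 500 µM free calcium, so loading is essentially complete well before the reaction begins. Have students multiply total calmodulin by the equilibrium four-ion fraction, which will be close to one. They can then calculate kinase binding and phosphorylation in the ordinary way.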